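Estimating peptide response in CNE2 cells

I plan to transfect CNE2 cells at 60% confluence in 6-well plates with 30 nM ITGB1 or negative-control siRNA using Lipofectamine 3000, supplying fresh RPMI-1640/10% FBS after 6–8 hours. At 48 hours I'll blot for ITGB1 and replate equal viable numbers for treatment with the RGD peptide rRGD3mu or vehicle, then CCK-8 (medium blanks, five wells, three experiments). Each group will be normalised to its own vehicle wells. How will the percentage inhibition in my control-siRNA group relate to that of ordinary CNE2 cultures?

It should be about the same as in ordinary CNE2 cultures given the same peptide dose, exposure time and seeding density, within normal experimental scatter.

The negative-control siRNA has no intended target, so these cells should keep their usual ITGB1 and other RGD-binding integrins. The peptide therefore has the same receptors to act on.

Lipid transfection can cost some viability, but little of that should reach your percentage. A dose of 30 nM is routine, the medium is replaced after 6–8 hours, and the cells then have about 40 hours to recover. Replating equal viable numbers removes the effect of any early cell loss. Any lingering drop in growth or metabolism is shared by that group's peptide and vehicle wells, so it largely cancels. For example, if untransfected cells gave blank-corrected readings of 1.0 with vehicle and 0.6 with peptide, and transfected cells gave 0.9 and 0.54, both would show 40% inhibition. To shift that figure, transfection would have to change peptide sensitivity itself two days later, and an appreciable change is unlikely under these mild conditions.

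Calculate inhibition as 100 × [1 − (peptide − blank)/(vehicle − blank)], averaging the five wells within each experiment and treating the three experiments as your replicates. You can use the control-siRNA value as a reasonable estimate of the ordinary CNE2 response, and as the reference for judging the effect of ITGB1 knockdown.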